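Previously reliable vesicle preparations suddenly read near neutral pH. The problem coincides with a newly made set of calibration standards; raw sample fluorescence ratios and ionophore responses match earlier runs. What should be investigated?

The new calibration standards are almost certainly responsible. Unchanged raw ratios and ionophore responses indicate that the vesicles are behaving as before and that the conversion to pH has shifted. Confirm this by running today's ratios through the previous curve, which should restore the usual values.

First check the standards' actual pH at assay temperature, using a meter calibrated with fresh reference buffers. Standards that are more acidic than labelled make samples read too alkaline. If they are off, remake them and adjust the pH after all additions.

If their pH is correct, compare the recipes. For standards containing vesicles, missing or degraded nigericin, or too little potassium, can leave the lumen more acidic than the buffer, producing this same error. Use about 130 mM KCl with 10 µM fresh nigericin, and wait for a stable ratio. For dye-only standards, check that the conjugate, lot and salt concentration match the old set. Then check the spreadsheet for shifted pH labels or a wrong blank.

Reading old and new standards side by side, if any remain, will show which points have moved. If nothing turns up, remake the set from fresh stocks and verify it on another meter. Keep the affected data, because you can recalculate them against a sound curve provided the instrument settings were unchanged.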